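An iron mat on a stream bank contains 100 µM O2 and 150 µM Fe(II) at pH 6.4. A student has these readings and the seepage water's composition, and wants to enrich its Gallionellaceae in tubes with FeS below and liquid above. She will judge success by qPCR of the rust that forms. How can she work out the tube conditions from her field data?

Leave an FeS-free shelf by casting a slanted FeS plug on one side of a plain agarose base. This follows from where her sample forms. Cells sink with their rust, so the floor's chemistry governs growth. FeS consumes oxygen, so a floor made entirely of it is nearly anoxic, whereas an adjacent shelf receives both oxygen and Fe(II). Oxygen decreases downward, so start with air overhead. Match the liquid's major ions to the seepage, then measure blanks at the shelf, adjusting plug size or depth toward 100 µM O2 and 150 µM Fe(II).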